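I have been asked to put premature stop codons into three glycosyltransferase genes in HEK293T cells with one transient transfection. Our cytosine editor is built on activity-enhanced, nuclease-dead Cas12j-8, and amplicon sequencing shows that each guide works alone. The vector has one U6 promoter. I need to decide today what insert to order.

I'll order three repeat-spacer units and a terminator, without tRNAs or ribozymes. Cas12j needs RuvC to process arrays in vitro, so those extras seem necessary. Yet in HEK293T cells this dead editor works about as well from plain arrays as from single guides, and editing reportedly persists without a 3′ HDV ribozyme. The evidence is thin, so I'll compare my array with each guide alone and the three plasmids mixed, holding editor and total guide DNA constant. I'll consider processing elements only if it trails the mixture beyond replicate variation.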